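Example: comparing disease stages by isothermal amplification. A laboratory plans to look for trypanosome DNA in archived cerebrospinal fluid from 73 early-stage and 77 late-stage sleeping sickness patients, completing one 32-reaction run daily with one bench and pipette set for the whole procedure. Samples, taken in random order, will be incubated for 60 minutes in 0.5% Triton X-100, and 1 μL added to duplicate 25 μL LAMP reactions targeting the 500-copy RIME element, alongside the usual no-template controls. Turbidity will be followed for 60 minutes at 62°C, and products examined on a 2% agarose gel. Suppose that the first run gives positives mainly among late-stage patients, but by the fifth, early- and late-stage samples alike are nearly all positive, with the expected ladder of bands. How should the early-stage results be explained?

Follow a RIME molecule from a true positive on the first day. Within an hour it has given rise to roughly a billion or more copies, each carrying the sites your primers recognise. The tube is then opened to load the gel, and droplets reach the pipette, gloves and bench. The DNA dries there overnight, quite intact. Next morning, the same pipettes dispense Triton, spinal fluid and master mix. Any product that gets in is unharmed by an hour in detergent, and at 62°C it amplifies readily. Even a picolitre of finished reaction can hold tens of copies or more, and each day's gel replenishes the supply.

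Could early-stage patients really have parasite DNA in their spinal fluid? Some may, since conventional staging is imperfect and the assay is sensitive. But your samples were taken in random order, so their true positivity should not climb from a minority to nearly all between the first and fifth runs. That pattern points to something accumulating in the laboratory.

Primer-driven background amplification is another possibility, although it explains a progressive rise less well. The expected ladder gives no reassurance about carryover, because copied product yields the same bands, and even the same sequence, as parasite DNA. I would expect the later no-template controls to be positive, although a few clean ones would not clear the run, especially if they skipped the Triton handling.

The later early-stage positives are most likely amplicon carryover and should not be read as evidence of nervous system infection. The late-stage results from those runs are equally unreliable. Stop and retest untouched aliquots with fresh reagents, dedicated pipettes and filter tips in a separate clean area, interspersing blanks taken through the whole procedure. Read turbidity in sealed tubes, and run any necessary gels in another room with separate equipment.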